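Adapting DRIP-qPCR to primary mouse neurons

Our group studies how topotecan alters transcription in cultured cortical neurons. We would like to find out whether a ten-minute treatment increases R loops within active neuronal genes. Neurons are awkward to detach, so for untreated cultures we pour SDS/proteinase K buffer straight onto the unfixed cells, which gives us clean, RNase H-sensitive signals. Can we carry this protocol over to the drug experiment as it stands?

You can still lyse on the dish, but first wash out the topotecan and give the neurons about 15 minutes to reseal their DNA.

Like camptothecin, topotecan reversibly traps Top1 after it has cut a strand. Remove the drug and the enzyme repairs its own cut. Add SDS first and the cut becomes permanent, which probably lets nearby R loops unravel as you extract. Untreated neurons have few trapped complexes, so your clean results do not test for this problem, and a vehicle comparison will understate induction.

When the ten minutes are up, aspirate and rinse gently with warm PBS. Add warm, drug-free conditioned medium and incubate for 15 minutes at 37°C, using exactly the same interval for controls. Then aspirate, apply your buffer at room temperature, and scrape.

Put a hybrid-containing spike-in into each sample before the pulldown. Normalize each gene's percent input to the spike-in's, and divide the topotecan value by the vehicle value. Describe the condition as a ten-minute pulse plus 15 minutes of recovery. Keep the RNase H control, although neither it nor the spike-in detects extraction losses.

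This approach comes from camptothecin work at selected loci in human cancer cells, and the mechanism is unproven, so verify it in neurons:

- Harvest with and without recovery. Highly transcribed genes should show bigger increases with it.
- Track trapped Top1 in sister cultures. Use 1% SDS without proteinase K, sonicate, and chill on ice with 0.1 volume of 2.5 M KCl. Wash the precipitate, remove its protein, and assay your genes. An unrecovered dish gives the peak level. If enrichment lingers, use the earliest time at which it approaches baseline, because waiting may also cost hybrids.
- Express inactive RNase H1, fix at the end of treatment, and perform R-ChIP. An increase found there and after recovery, but absent with direct lysis, points to loss during extraction.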